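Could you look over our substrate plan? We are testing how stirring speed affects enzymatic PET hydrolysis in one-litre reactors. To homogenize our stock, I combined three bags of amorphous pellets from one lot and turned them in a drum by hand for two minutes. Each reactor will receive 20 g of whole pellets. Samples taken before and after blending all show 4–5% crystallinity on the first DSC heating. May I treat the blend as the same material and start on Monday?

Yes, you can start on Monday. Homogenization becomes a concern when it means grinding amorphous PET. The mill can then leave part of the mobile amorphous phase rigid and harder to hydrolyze, probably because of frictional heating. Crystallinity may stay level while this happens, so ground material also needs its glass transition step height checked against the original pellets.

Your pellets were only turned by hand and will enter the reactors whole. Nothing in that treatment supplies the heat or deformation of a mill, and your existing measurements are enough. I would proceed as follows.

1. Record the lot number and crystallinity, and store the blend sealed at room temperature.

2. Weigh every 20 g charge from that blend.

3. Hold enzyme loading, temperature, pH and liquid volume constant while varying the stirring speed.

4. Replicate each speed, randomize the run order, and include a reactor without enzyme.

5. Follow soluble product release over time, and compare the rates against the scatter between replicate runs.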